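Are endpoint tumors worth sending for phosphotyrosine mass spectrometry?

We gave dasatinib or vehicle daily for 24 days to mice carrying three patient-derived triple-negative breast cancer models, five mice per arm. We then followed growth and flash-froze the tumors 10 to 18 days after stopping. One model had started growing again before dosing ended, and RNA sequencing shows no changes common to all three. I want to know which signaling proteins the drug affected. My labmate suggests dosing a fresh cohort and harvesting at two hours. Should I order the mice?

Best answer: Xenografts dosed with dasatinib for weeks can still have reduced phosphorylation of Src family kinases, their substrates and other drug targets one to three weeks later. Reasoning from the short plasma half-life can therefore put recovery weeks too early. Profile your frozen tumors before ordering animals, and expect a decrease. It can be present even with regrowth and no common transcriptional response.

1. Use all five tumors per arm, noting each one's size and days off drug. Your quick freezing matters because ischemia distorts phosphotyrosine.
2. Digest the proteins, label the peptides with isobaric tags, and enrich with phosphotyrosine antibodies and then metal affinity.
3. Run the immunoprecipitation supernatant too, and divide each channel by its relative median there. Normalizing to the phosphopeptides themselves could cancel the broad drop you are seeking.
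4. Express every site as log2(treated intensity / mean vehicle intensity), using that model's own controls because baselines vary widely. Test across models with Benjamini–Hochberg adjustment, and confirm that all three agree in direction.
5. Look for the kinases falling alongside tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, and submit the decreased phosphoproteins to kinase enrichment.
6. Check that DDR1 and ephrin receptors drop as well, and that any tumors you have from an unrelated drug look different. Examine whether size, protein levels or immune content could account for the result.

If your regrowing model is suppressed too, that is no contradiction, since suppression does not show that growth needs the target. To explore dependence, run kinase enrichment on sites more than 1.5-fold above the cohort mean in each model's vehicle tumors, and treat the answer as a hypothesis.

The evidence for persistence is narrow and its cause is unknown, so let your own ratios establish its size. New mice become useful if you need timed harvests and tumor drug levels to separate retained drug from lasting tissue change.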